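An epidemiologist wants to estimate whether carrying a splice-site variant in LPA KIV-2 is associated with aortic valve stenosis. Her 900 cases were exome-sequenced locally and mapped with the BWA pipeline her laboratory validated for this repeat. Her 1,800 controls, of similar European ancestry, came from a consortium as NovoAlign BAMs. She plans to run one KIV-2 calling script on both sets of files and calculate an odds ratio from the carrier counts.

**1. Does using one script make the carrier counts comparable?**
No. The script receives only reads that the genome alignment placed in KIV-2. Different pipelines can lose different true reads and admit different reads from neighboring kringles, and realigning to one unit preserves those errors. Because pipeline coincides with disease status, they could create or conceal an association. Adjusting for pipeline in the regression cannot separate the two.

**2. What must happen before she counts carriers?**
She should obtain the controls' raw reads, or group their entire BAMs by read name and convert them to paired FASTQ. She then remaps everything to the whole genome with the aligner, version, options and reference used for the cases. Extraction and calling follow identically in both groups.

**3. How can she judge whether the calls support an odds ratio?**
She should compare a subset with repeat-specific amplicon sequencing, calculating F1 = 2TP/(2TP + FP + FN) separately by source and KIV-2B subtype, and inspecting the splice variant itself. Accuracy measured locally does not establish accuracy in the consortium's samples.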